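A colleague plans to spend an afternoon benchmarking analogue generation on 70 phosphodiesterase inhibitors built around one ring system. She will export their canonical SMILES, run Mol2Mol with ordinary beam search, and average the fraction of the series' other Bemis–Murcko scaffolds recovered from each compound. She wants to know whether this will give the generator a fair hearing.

The plan is sound. Canonical inputs can understate recall when a generator has been trained on randomised, aligned pairs, as ANNalog has. In that case, each string should open with the shared core, and decoding should be forced to start there.

Her generator is Mol2Mol, which learned from canonical SMILES only. Under ordinary beam search it finds more scaffolds from canonical inputs, and rewriting them core-first could lose about a third of her recall. She should keep the export as it is and run the benchmark.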